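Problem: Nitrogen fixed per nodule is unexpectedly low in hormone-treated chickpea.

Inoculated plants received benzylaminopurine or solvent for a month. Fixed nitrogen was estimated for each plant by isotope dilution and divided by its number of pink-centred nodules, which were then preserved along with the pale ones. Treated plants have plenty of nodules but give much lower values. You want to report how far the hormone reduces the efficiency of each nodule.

Possible cause: The denominator may include structures without rhizobia. Mature pseudonodules induced by this cytokinin can be pink inside and have peripheral vascular bundles. If they make up half your count, fixation per infected nodule will appear half its real value.

Remedy: Rebuild the denominator from cell contents.

1. Pool each plant's pink and pale structures, count them and draw a random sample.
2. Cut central sections and stain them with 0.05% toluidine blue at pH 4.4.
3. Accept structures whose central tissue has large cells stained dark purple inside. Reject those showing only smaller, unstained interiors in several sections, even if they were pink. Ignore walls and log decayed material separately.
4. Multiply the plant's total by its sampled infected fraction, then divide its fixed nitrogen by that estimate.

Verification: Pink pseudonodules are only sparsely documented, so examine uninoculated hormone-treated plants beside inoculated solvent-treated ones. Pink centres in the former do not by themselves imply contamination, which uninoculated solvent controls help detect. Keep the isotope measurements, because staining demonstrates only infection.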